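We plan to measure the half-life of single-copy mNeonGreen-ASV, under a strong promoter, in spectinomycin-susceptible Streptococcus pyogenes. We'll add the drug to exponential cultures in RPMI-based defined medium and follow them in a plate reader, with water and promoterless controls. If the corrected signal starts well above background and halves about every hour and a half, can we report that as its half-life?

Broth fluorescence would normally be the concern, but your defined medium keeps that low.

You are relying on a destabilized reporter, and those can be unexpectedly faint. That defeats an experiment when each cell must be seen separately. In this species ASV is almost invisible by widefield, for unknown reasons, so hours-long shutdown imaging is better done with LDD, which stays visible and loses about half in three hours without translation.

Your plate reader pools light from a whole culture, and ASV decay is measurable that way. Keep the strain. Calculate k = −ln(F(t)/F(0))/t from background-subtracted readings, and report ln(2)/k as the bulk half-life after translation is blocked.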